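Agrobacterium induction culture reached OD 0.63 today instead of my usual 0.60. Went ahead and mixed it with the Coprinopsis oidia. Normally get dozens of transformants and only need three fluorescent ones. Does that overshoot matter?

No, that won't matter, and you were right to go ahead. An OD of 0.63 is only 5% above your usual value, which is comparable to ordinary pipetting and reading variation, and the bacteria will be in essentially the same state. With dozens of transformants in a normal run, you should have plenty of room to find three fluorescent ones, assuming your usual proportion express the construct.

Keep your normal cocultivation time, temperature and selection. There is no need to add extra antibiotic or set up a second transformation, and you can use a similar reading next time without diluting it.

When colonies appear, pick a dozen or so, since brightness varies with insertion site and copy number. Screen young hyphae at the colony edge beside the untransformed parent at the same exposure, because older mycelium can autofluoresce. Keep a couple of spares until your best three have held their signal through a subculture.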